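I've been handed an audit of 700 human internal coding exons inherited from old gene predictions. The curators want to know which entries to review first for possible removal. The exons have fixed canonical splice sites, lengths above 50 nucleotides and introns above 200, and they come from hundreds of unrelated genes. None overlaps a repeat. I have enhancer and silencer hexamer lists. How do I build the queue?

I'm looking for poor performers among items that don't share a baseline. Judged against one common standard, an ordinary item in a good setting passes, and an exceptional one in a bad setting fails. If I used only the motifs within each entry, spurious exons in uniformly favorable sequence would escape review, and sound exons in silencer-heavy genes would be queued for deletion.

The better sign of a pseudo-exon is that it looks like its own introns. Real exons usually differ from theirs, and measuring this adds most for silencers.

I'll trim 3 nucleotides off both exon ends and collect 100 from each intron, bypassing the 20 preceding and 6 following the exon. For each list, I'll get the fraction of positions covered in the exon, De, and in the pooled flanks, Di, then take (De − Di) / max(De, Di). Established exons should average about +0.25 for enhancers and −0.4 for silencers. Entries near zero or reversed on both go first, marked for a check of transcript evidence, since young or rarely included exons can also score weakly.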